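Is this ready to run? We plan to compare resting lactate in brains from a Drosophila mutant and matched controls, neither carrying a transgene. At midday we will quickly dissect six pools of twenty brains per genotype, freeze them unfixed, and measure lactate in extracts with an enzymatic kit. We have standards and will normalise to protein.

Your plan takes trouble to avoid fixative, and such trouble is sometimes wasted, because an anchored signal can outlive the tissue around it. With the sensors Laconic and Pyronic, fly brains given 30 to 45 minutes in ice-cold 4% paraformaldehyde still show relative genotype differences. The possible explanation is that a protein stays in place and keeps the shape it had in life.

Your flies have no sensor to hold that record. The kit measures lactate itself, a small soluble molecule that escapes during fixation and rinsing, so the success of fixed imaging offers you no shortcut.

Go ahead with unfixed tissue. Keep dissection times short and equal, freeze immediately, and inactivate the tissue's enzymes during extraction as the kit directs. Read each extract against your standards, and treat each pool as one replicate.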